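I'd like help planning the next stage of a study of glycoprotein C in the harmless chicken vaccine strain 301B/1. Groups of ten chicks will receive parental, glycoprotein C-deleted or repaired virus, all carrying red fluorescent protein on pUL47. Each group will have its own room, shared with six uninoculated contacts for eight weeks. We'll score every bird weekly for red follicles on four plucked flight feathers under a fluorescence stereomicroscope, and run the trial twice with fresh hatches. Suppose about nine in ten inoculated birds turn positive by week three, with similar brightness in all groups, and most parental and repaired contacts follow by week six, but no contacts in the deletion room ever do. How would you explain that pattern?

I first want to know whether the feather readout suits this virus. Fluorescent pUL47 scoring comes from Marek's disease virus, and it relies on abundant late protein expression in feather follicle epithelium and on infection reaching enough follicles for a small sample to find it. A vaccine strain might be dimmer or patchier. Here, though, the inoculated birds test those assumptions directly: four feathers reveal about nine in ten, with similar brightness even without glycoprotein C.

Could naturally infected contacts still slip through because they receive a smaller dose? I could miss an occasional bird, but parental and repaired contacts show that the method detects infection acquired naturally. To hide ordinary transmission, it would have to miss nearly all twelve deletion contacts across two trials, week after week, although that same virus lights up inoculated birds. A small starting dose should mainly delay the signal, and sampling continues two weeks beyond the point when most control contacts are positive. Rare or abortive infections remain possible, but they would still mean a severe transmission defect.

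I also consider an unintended mutation introduced during construction. Restored spread by the repaired virus makes that very unlikely.

I would conclude that 301B/1 needs glycoprotein C for detectable bird-to-bird transmission under these conditions, but does not need it to replicate after inoculation or reach the follicles. The defect lies after follicle infection, in producing or shedding infectious virus or in establishing infection in the next bird, and this design does not separate those steps.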